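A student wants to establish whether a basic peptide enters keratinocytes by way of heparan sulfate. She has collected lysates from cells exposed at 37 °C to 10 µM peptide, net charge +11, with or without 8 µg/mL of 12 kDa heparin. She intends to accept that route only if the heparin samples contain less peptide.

The peptide outnumbers the available heparin sites about threefold.

Question 1. How is that figure obtained, and why does it matter?

Chains are at 8/12, or 0.67 µM, giving 15 peptides per chain. Each chain has about 55 negative charges and binds roughly 55/11, or five. Under these conditions, large complexes can form and raise uptake severalfold, apparently by endocytosis, so her rule could reject a real dependence.

Question 2. Should she therefore predict an increase?

She should not, because sparse heparin can also suppress peptide entry, and outcomes differ across laboratories. She needs a range, such as 0, 3, 8, 24, 72 and 150 µg/mL. Sites equal peptide near 24, and the competition control starts at 72.

Question 3. What would tie an increase to those complexes?

Light scattering should reveal particles in the enhancing mixture. The same dose should inhibit at 4 °C, compared with equally cold cells given peptide alone. A fragment too short to cluster the peptide, around 20 sugars, should give no increase.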